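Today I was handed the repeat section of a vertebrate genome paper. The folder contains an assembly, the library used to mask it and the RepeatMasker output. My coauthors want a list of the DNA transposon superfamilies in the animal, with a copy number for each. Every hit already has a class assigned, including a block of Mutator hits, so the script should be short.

A hit's superfamily is only the label someone gave its library consensus. If that label is wrong, every copy is wrong together, and my script could report thousands of members of a group with no demonstrated presence. Raising the cutoff would leave the label untouched.

So I need to judge families first, beginning with Mutator, whose vertebrate entries have been poorly supported. That tells me nothing about error rates elsewhere, which I will have to check directly.

I will translate each consensus in six frames and compare it with trusted transposases, including hAT and P, without letting any entry vouch for itself. My main criterion will be a profile alignment showing the three DDE residues within the expected conserved blocks. Families without a transposase need termini and target site duplications shared with a validated family. Withheld, divergent Mutator elements will show whether I am being too strict, and tBLASTn against the assembly will look for missed families.

Then I can count, keeping unconfirmed hits apart. Where nothing passes, I will put "none confirmed", footnote the raw figure and make no claim of absence.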